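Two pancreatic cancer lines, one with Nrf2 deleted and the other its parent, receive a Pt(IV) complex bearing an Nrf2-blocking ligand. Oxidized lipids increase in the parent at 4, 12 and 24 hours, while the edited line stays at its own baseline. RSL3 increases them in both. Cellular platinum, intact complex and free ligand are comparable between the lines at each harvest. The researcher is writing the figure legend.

**When is a silent knockout ambiguous?** It is ambiguous when the deletion might also hinder prodrug reduction, leaving cells short of active drug. Reports differ on this, so each compound needs checking.

**Does that happen here?** It does not. Matching platinum shows equal entry, and matching intact complex and free ligand show equal release throughout the experiment.

**How should the legend read?** Since RSL3 confirms that an increase was detectable, the ordinary interpretation stands. The legend can say that the results support an Nrf2-dependent rise in lipid oxidation.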